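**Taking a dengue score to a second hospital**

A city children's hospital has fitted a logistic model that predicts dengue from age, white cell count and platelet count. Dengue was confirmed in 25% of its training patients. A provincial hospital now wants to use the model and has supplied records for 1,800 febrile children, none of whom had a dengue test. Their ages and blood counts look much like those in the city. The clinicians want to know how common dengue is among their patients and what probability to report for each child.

No provincial child has a confirmed diagnosis, so nothing shows that cases and non-cases each look the same at both hospitals. Expectation-maximisation and confusion-matrix inversion need that condition to recover prevalence, and they magnify small departures from it. If cases score 0.3 above non-cases on average, an unrelated shift of 0.03 passes for ten percentage points of prevalence. Averaging the predictions can be less biased, but it leans towards the city's 25% and is also unreliable.

Prevalence must therefore be measured.

1. Test consecutive eligible children, whatever their scores. The positive fraction is π. A 95% margin d requires n = 3.84π(1 − π)/d², or about 100 children for ±10 points and 400 for ±5.
2. Convert each prediction p to q using logit(q) = logit(p) + logit(π) − logit(0.25), where logit(x) = ln[x/(1 − x)].
3. Compare calibration plots and deviance before and after, preferably in separate confirmed patients. Even a correct π may not help. If miscalibration persists, refit the intercept and slope on logit(p).
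4. Set the decision threshold locally, and remeasure π as seasons change.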